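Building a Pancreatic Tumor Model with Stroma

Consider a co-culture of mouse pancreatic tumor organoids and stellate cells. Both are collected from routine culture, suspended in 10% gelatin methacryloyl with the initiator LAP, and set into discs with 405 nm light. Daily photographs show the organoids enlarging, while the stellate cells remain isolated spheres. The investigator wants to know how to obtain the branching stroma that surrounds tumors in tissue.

Healthy organoids do not show that curing was harmless to their neighbors. Illuminated LAP can kill stellate cells at doses that tumor cells withstand, so a sphere that seems to be resting may be dead. Crosslinking radicals are the presumed cause. Mixing a scavenger into the precursor can impair gelation, and protection is therefore loaded into the cells beforehand.

Immediately before harvest, incubate the stellate cells for two hours at 37 °C in medium with 5 mM neutralized N-acetylcysteine, a glutathione precursor. More is not necessarily better, and the organoids need none. Rinse three times in PBS, detach, pellet, and suspend at one million cells/mL in 10% GelMA with 0.1 mg/mL LAP. Add the organoids and cure without delay, starting at 5.5 mW/cm² for 120 seconds.

Some cells will still die, but survivors should be star-shaped and connected by day 7. Confirm this with live/dead staining of pretreated and untreated preparations. Softer gels and cultures lasting beyond a week require their own validation.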